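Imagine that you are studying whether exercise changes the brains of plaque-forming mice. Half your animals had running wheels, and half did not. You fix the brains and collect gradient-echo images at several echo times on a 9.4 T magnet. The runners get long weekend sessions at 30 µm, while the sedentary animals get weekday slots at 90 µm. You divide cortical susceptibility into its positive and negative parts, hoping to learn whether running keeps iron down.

Now, what do those bigger voxels do? Most of you will say that positive and negative sources cancel, so both parts get smaller. But give DECOMPOSE-QSM the same cortex at 90 µm instead of 30, and the paramagnetic mean climbs while the diamagnetic magnitude drops. Your sedentary mice can appear to gain iron because of the booking calendar.

Why? Most plaques are narrower than 70 µm and mainly diamagnetic. A large voxel probably dilutes them and samples their fields badly. Unresolved fields might also cause signal decay that the fit reads as paramagnetic, although that idea is untested.

So return to the runners' raw data. Hold the field of view steady and trim k-space to 45, 60 and 90 µm. Each time, unwrap, remove the background, invert every echo and decompose, with kernels of constant physical width. Averaging the old maps won't recreate the reconstruction bias. Plot both components against voxel size, because the evidence is modest and your pipeline needs its own estimate. Then ask your exercise question with both groups at 90 µm.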